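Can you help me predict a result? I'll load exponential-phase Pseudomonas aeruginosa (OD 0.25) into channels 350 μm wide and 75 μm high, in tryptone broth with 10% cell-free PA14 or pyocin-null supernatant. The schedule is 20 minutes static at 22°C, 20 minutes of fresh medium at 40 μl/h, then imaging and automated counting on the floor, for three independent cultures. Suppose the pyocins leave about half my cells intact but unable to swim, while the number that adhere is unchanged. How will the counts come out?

The thing to work out is whether cells that cannot swim will settle and be counted as attached. At a rough sinking speed of 0.05–0.1 µm/s, they fall 60–120 µm in 20 minutes, so many will reach the floor. Imaging at that point could inflate the pyocin count.

Your rinse comes first, though. In this cross-section, 40 µl/h gives a mean speed of about 0.4 mm/s and a wall shear rate of about 34 per second. That is gentle on attached cells, but a loose cell at the floor should move at roughly 10–30 µm/s, covering 1–4 cm during the rinse. Drag exceeds its buoyant weight by a hundredfold or more, so gravity won't hold it in place. You also pass about 13 µl through a channel holding 0.26 µl per centimetre. A few stragglers might drift in from upstream, but they would move between consecutive frames. To stay put, settled cells must adhere, and you've supposed that number is unchanged.

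You should therefore get about the same floor counts with PA14 and pyocin-null supernatants, with the unattached nonswimmers largely washed away before imaging.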